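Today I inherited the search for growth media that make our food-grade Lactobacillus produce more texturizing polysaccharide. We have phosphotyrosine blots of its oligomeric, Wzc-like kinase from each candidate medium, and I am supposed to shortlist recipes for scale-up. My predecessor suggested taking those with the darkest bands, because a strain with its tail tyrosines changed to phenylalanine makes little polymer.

First I must establish the direction with the tail intact. I will measure polymer from the parent, an inactive Walker A lysine-to-alanine kinase mutant, a phosphatase knockout and the double mutant, which should match the inactive kinase.

The existing strain cannot decide this. Phenylalanine may break the same hydroxyl contact between subunits that phosphorylation breaks, so dark bands could mark our worst recipes.

If inactivation boosts polymer and the knockout reduces it, I will favor low phosphorylation per kinase. If the reverse holds, I will favor high. Then I will verify the shortlisted yields directly.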